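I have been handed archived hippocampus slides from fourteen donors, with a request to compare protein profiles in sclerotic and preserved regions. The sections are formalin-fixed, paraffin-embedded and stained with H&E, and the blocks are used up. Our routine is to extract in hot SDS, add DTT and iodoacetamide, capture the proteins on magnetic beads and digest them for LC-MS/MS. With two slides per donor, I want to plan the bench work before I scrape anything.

The stain changes my plan. If I reduce and alkylate in an H&E lysate, I could lose up to four fifths of my peptides. Eosin is the suspected culprit, and washing afterwards is no dependable rescue. Doing the SP3 bead clean-up first should give me roughly the yield of unstained tissue.

So I will extract and de-crosslink in 2% SDS, 300 mM Tris, pH 8, leaving out DTT and iodoacetamide. I will bind with a tenfold mass of beads and 2.5 volumes of acetonitrile, then wash twice with 70% ethanol and once with acetonitrile. Only when the beads are in 50 mM ammonium bicarbonate will I reduce with 10 mM DTT, alkylate with 20 mM iodoacetamide and add trypsin. The peptides still need their own clean-up for residual SDS.

The evidence is narrow, so I want a rehearsal on spare stained and unstained sections from several donors, in both orders. I will compare fluorometric peptide yields from equal tissue amounts, since identification counts from equal injections would falsely reassure me.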